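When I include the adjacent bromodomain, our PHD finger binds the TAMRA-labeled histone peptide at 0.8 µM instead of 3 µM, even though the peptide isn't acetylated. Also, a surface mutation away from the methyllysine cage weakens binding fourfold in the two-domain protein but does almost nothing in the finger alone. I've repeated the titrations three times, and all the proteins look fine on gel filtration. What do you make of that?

I'd first suspect that TAMRA is sticking to the bromodomain or the domain interface. Fourfold is only about 0.8 kcal/mol, which a dye contact can easily supply. Your mutation removes almost exactly what the bromodomain adds, so it probably disrupts that one extra interaction. The interaction could also be real, with the bromodomain either stabilizing the finger or contacting the unacetylated tail.

I'd test these in order:

1. Compete with the same peptide unlabeled, using both constructs with and without the mutation. Use 10 to 20 nM probe, protein near its Kd and competitor up to about 200 µM, then fit an exact competition model, since raw IC50s won't be comparable. If both fourfold effects vanish, it was the dye, and you should report the unlabeled values.

2. If they persist, titrate the bromodomain alone, and try a pocket mutant and a shorter peptide with the two-domain protein. Losing the gain points to direct peptide contact.

3. If the gain survives, compare HSQC spectra of the constructs to look for an interface that the mutation disrupts.

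ITC with unlabeled peptide is the fallback if competition is ambiguous. Meanwhile, check your existing data for a construct-specific change in total fluorescence, which would hint at dye contact. If you move the label on an H3 peptide, keep the N-terminus free, because most PHD fingers need it.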